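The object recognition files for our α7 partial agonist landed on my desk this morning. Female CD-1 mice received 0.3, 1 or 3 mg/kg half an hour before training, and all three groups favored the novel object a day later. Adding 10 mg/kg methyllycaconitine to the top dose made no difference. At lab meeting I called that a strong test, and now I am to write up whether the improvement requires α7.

I was wrong to call it strong. The dose sounded large, but methyllycaconitine barely enters the brain and may hold only about 15% of α7 sites there. Putting f = 0.15 into 1/(1 − f) gives roughly a 1.2-fold increase in agonist needed, and we used ten times an effective dose. I must label this inconclusive.

I want occupancy nearer 98%, for a fiftyfold shift. Subcutaneous NS-6740 at 10 mg/kg should get close. Still, measurements are few and other groups' results are inconsistent, so I will assay both blockers in four spare mice each, alongside vehicle, 40 minutes after injection. The proportional drop in specific forebrain binding of tritiated A-585539 will give me f.

If NS-6740 passes, it goes in 10 minutes before our 0.3 mg/kg dose, provided that dose works reliably. I also need current recordings confirming inhibition, a check of shared targets including 5-HT3A, a blocker-only group for memory and exploration, and a known agonist that it blocks. Only then could continued novelty preference count against α7.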